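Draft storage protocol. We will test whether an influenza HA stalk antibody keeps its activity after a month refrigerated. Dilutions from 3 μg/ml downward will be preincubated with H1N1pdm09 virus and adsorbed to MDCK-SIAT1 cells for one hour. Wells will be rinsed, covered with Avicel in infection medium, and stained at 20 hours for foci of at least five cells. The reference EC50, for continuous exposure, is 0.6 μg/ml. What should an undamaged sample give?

Comments. The treatment ends after the first hour on the cells, but the thing scored goes on developing overnight. An inhibitor withdrawn that early gets no credit for any later steps it can block, so it tends to look weaker than one left in place.

Here the rinse removes antibody before infection spreads to form a focus. Even an undamaged sample might give an EC50 near 6 μg/ml, beyond your highest dose, and the refrigerator would get the blame. That size is a rough guide, since it rests on one antibody.

Stalk antibodies can owe most of their potency in multicellular focus assays to being in the overlay, probably because they hinder the production and spread of progeny. Preincubation can be dispensable even when washout costs about tenfold. Please revise as follows.

1. Test the stored sample beside a freshly thawed reference aliquot, in triplicate.
2. Use eight threefold dilutions starting at 30 μg/ml, with 30 to 60 foci per untreated well.
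3. Keep the preincubation unless an overlay-only series matches continuous exposure for this antibody.
4. Make up the 0.5% Avicel overlay with each well's full final antibody concentration, and leave it until fixation.
5. Judge storage by the ratio of the two samples' EC50s under this same schedule.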